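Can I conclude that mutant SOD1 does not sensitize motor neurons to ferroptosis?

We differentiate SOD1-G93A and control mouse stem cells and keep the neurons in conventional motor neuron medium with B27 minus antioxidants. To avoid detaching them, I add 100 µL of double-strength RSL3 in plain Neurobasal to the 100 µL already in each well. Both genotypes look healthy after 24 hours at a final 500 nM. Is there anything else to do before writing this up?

Healthy wells arise either when neurons withstand GPX4 inhibition or when something around them prevents the killing. Conventional motor neuron recipes often include β-mercaptoethanol (BME), whichever B27 you buy, and your addition only dilutes it by half. BME can suppress RSL3-induced death even though the drug acts beyond cysteine uptake. Without it, sensitive neurons may die at tens of nanomolar or less.

Look up your recipe. If BME is there, repeat with each differentiation split into equally dense cultures that keep or lose it. Use several gentle exchanges to clear it, and keep it out of that arm's drug solutions. Apply a twofold RSL3 ladder from 2 µM into the subnanomolar range for a day.

Use separate blanks and vehicle wells for each medium, confirming that removal alone is tolerated. Then compare the genotypes' BME-free EC50s and test whether 1 µM ferrostatin-1 prevents the death.

This protection has not appeared in everyone's hands, so see whether your own curves separate. Until then, survival says little about SOD1.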